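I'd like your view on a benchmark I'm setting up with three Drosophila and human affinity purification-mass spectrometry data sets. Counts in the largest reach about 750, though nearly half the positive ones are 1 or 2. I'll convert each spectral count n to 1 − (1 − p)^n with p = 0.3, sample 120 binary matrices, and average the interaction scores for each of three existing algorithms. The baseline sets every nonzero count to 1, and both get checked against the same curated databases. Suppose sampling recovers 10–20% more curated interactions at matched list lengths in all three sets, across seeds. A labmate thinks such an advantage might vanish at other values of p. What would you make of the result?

I'll start with what the conversion does. At p = 0.3, counts of 1, 2, 5 and 10 become probabilities of about 0.30, 0.51, 0.83 and 0.97. Large counts saturate, so 750 gets no special influence. Sampling mainly discounts the weakest detections, which make up nearly half the positives and which the baseline trusts completely.

Could the gain depend on p? At the extremes it must, since p = 1 reproduces the baseline and a tiny p discards most evidence. But to make the result a fluke, it would have to collapse at nearby values. At 0.2 or 0.5, a singleton remains doubtful and a count of 10 remains likely, so I expect a gradual change. Consistency across three data sets also argues against a lucky setting, provided p wasn't tuned on these databases.

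I also wonder whether curated databases favour abundant proteins with high counts. That could inflate the gain somewhat, but low counts really are less reproducible, so I doubt it explains it away.

I'd read this as a real, modest improvement in recovering known interactions, obtained by using information that binarisation discards. A sweep from 0.1 to 0.6 should show your labmate a broad range of benefit, though 0.3 needn't be optimal.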